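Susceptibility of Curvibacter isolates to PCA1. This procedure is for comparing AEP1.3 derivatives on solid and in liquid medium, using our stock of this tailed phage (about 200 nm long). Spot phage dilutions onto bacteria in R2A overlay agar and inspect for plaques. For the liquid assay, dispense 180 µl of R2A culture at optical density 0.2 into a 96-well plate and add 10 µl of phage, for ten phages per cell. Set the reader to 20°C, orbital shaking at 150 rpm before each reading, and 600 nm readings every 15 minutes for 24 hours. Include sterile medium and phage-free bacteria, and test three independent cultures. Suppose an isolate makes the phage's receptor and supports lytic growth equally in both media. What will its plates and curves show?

I'll start with what the phage meets on its way to a cell. An optical density of 0.2 is roughly 10⁸ cells per ml, so each well holds about 2 × 10⁷ cells and receives about 2 × 10⁸ phages. The 10 µl addition dilutes the culture by only 5%, too little for the stock buffer to change growth or salts much. R2A supplies magnesium in both formats, and the agar mainly keeps progeny near their source, while a soft overlay still lets a phage this size spread.

Could shaking prevent attachment? The drag on a 200 nm particle at 150 rpm is tiny, and phage and cell are carried along together in the same fluid. Shaking would have to block nearly all adsorption to hide lysis at this dose. Here it occurs only before readings, and mostly helps by resuspending cells.

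Then I wonder about the tips and polystyrene wells, since phages can stick to plastic. That matters most for dilute phage in clean buffer. Here, peptides and starch from the medium compete for the surface, and abundant cells compete for the phage. Even losing half the dose would leave five phages per cell, enough to infect about 99% once adsorbed, and progeny would soon replace the loss.

I therefore expect both assays to show susceptibility. The overlays should have cleared spots at high phage concentrations, resolving into countable plaques on dilution. In liquid, the phage-treated cultures may rise briefly, then should stall and fall towards the medium blank, probably within several hours at 20°C, although debris may leave some turbidity. Phage-free cultures should keep growing to their plateau, and sterile medium should stay flat. Resistant survivors may regrow late in the 24 hours, which would not undo the evidence of the earlier lysis.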